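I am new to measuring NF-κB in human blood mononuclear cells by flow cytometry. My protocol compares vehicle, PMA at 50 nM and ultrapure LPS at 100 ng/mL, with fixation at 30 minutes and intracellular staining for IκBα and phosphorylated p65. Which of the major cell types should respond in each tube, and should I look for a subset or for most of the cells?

The telling detail is that your readout sits only a few steps downstream of protein kinase C, which PMA activates directly. T cells usually need ionomycin as well to make cytokines, but they can degrade IκBα and phosphorylate p65 without it. Borrowing the cytokine rule would make you predict far too few responders.

In the PMA tube, expect practically all T cells and all B cells to respond, with no convincing change in monocytes. In the LPS tube, expect a strong monocyte response and none from either lymphocyte population. Keep both stimuli for every donor so that each gate has a positive control.

To read the results, gate each lineage and overlay it on its vehicle counterpart. Look for the complete IκBα histogram sliding down as phospho-p65 slides up. Overlapping tails do not establish a nonresponding subset. If many T cells truly stay in place, examine your reagent, incubation temperature and fixation.

This guidance comes from limited work on overnight-cultured cells at one dose and time, so pilot it if you use fresh cells.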